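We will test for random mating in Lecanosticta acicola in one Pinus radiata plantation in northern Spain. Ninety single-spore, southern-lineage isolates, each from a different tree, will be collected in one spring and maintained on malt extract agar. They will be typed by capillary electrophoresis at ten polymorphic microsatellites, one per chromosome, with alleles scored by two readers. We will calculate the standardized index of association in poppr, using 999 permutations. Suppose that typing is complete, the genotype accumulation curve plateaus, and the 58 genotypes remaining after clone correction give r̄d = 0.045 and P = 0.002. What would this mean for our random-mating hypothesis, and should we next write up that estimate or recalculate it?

With 90 isolates reduced to 58 genotypes, clonal spread is evident, but exact repeats can no longer be driving the association. I wonder about near repeats, since a microsatellite mutation or miscall can let a clonemate survive correction. Two readers limit miscalls, though they cannot remove mutations.

I can estimate how much that would matter. With ten similarly variable loci, r̄d of 0.045 means the variance in pairwise distance is about 40 percent above expectation. If typical pairs differ at five or six loci, that is roughly one extra unit of variance across 1,653 pairs. A pair differing at just one locus contributes about 20 squared units, so I would need around 80 such pairs. A few stray variants fall far short. It would take something like a dozen or more variants of one clone, and nothing stated suggests that. Collapsing genotypes at a threshold chosen after seeing the result therefore has little justification.

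Physical linkage is excluded by having one marker per chromosome. Complete typing removes missing data artefacts, and the plateau indicates adequate resolution. Single-spore cultures guard against mixed genotypes, while one lineage, plantation and season remove the obvious ways of pooling distinct populations. Finer structure within the stand could contribute, but that would itself be a departure from plantation-wide random mating. The 999 permutations are enough, because simulation noise would not carry P = 0.002 anywhere near 0.05.

What remains is interpretation. Modest disequilibrium can persist in a fungus that reproduces both sexually and asexually, so I cannot read it as an absence of sex.

I would write up the estimate as it stands. The clone-corrected r̄d of 0.045 (P = 0.002) rejects the random-mating expectation in this plantation, showing modest multilocus association that remains compatible with some sexual recombination. I am confident that no recalculation is needed.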